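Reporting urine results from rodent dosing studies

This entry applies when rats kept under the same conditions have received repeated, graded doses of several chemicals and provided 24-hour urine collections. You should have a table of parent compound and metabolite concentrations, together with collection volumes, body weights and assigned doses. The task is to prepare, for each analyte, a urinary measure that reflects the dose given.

Do not convert the whole panel to amount excreted by default. Doing so can weaken the dose relationship for most analytes. Even polar metabolites may improve by only a few hundredths of R², and some get worse. Standard housing and full-day collection probably even out much of the dilution, leaving variation in absorption, metabolism and assay recovery that volume cannot repair.

1. Begin with concentration. It avoids the additional error that incomplete collection puts into measured volume.
2. Plot volume by dose group. If volume shifts with treatment, conversion will change the dose signal as well as its scatter.
3. Compute amount = concentration × volume. When doses are per kilogram and weights differ, also compute amount per kilogram so that the scales match.
4. Take logs of detected concentrations and their volumes, then subtract each dose group's means to obtain c and v. This isolates scatter from the dose effect. Log amount has residual variance Var(c) + Var(v) + 2Cov(c,v).
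5. Regress c on v. A slope of −1 indicates pure dilution, while zero indicates independence from flow, as may occur with lipophilic compounds. Only below −0.5 does multiplication remove more log-scale variance than it adds.
6. Fit concentration and amount against dose using identical animals. Resample animals within dose groups, refit both and form an interval for the R² difference. Adopt amount only for a convincing improvement, because small gains can arise by chance.
7. Examine rank correlation and overlap between adjacent doses. A response that levels off can lower R² without any dilution problem.

The expected sizes have limited support, and the mechanism is unconfirmed, so let your own checks decide. Do not carry these expectations to spot urine, people with variable hydration or treatments affecting the kidneys. Always use amounts for mass balance and excretion fractions.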